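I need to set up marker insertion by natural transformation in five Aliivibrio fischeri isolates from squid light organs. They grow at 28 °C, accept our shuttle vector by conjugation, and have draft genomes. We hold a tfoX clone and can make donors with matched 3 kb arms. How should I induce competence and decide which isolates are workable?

If I simply express the activator we own, I will be replacing a whole natural setting with one cue. Whatever also depends on the omitted cues will appear smaller than it is. Steroid-weakened zebrafish muscle is like that: it looks sound until the larvae are warmed, probably because only swimming strains it enough.

In Vibrio, the additional requirement is the regulator QstR, and tfoX alone can understate transformation over 100-fold. My isolates are close relatives, so I might reject workable ones. That is only a suspicion, as the wiring varies even within species.

I will therefore test tfoX-qstR co-expression from the start, before contemplating nuclease deletions. After locating qstR in the genomes, I will clone it behind tfoX under one inducible promoter. Each isolate gets that plasmid, tfoX alone or empty vector, with 300 ng of donor. If QstR is limiting, the pair should markedly raise resistant colonies per viable cell. I will look hardest at isolates giving a few confirmed transformants with tfoX alone.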